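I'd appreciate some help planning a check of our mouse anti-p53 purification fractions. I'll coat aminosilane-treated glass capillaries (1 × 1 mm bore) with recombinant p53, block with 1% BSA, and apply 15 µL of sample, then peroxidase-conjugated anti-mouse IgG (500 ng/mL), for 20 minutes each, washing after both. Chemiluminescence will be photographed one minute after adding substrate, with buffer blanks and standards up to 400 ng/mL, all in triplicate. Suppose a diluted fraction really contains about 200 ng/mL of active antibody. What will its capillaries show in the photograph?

Your assay is an indirect ELISA moved from polystyrene to glass, so the first thing to consider is whether the antigen will stay put. Plates hold protein through washing largely by hydrophobic adsorption, which clean glass does less well. Aminosilane, however, supplies positively charged amines and short alkyl chains, and p53, with its strongly acidic N-terminal region, can make many contacts with that surface. You would have to lose most of the coat to lose the signal. Your 15 µL fills 15 mm of capillary and touches about 0.6 cm² of wall, yet contains only 3 ng of antibody. Even a modest coat of a few tens of nanograms should be enough, with BSA covering the remaining sites.

Plate protocols also rely on incubations of an hour or more, so twenty minutes might seem too short for antibody to reach the wall. Taking a rough IgG diffusion coefficient of 40 µm² per second, a molecule travels about 0.3 mm in that time, and none starts more than 0.5 mm from a wall. A substantial fraction will therefore meet the antigen, and the same reasoning holds for the secondary. Binding may not reach equilibrium, but even a fraction of a nanogram of peroxidase conjugate gives readily detectable chemiluminescence, and identically timed standards share the shortfall.

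You should see a clear glow along the sample-exposed length of all three capillaries, well above the nearly dark buffer blanks and similar to a 200 ng/mL standard. They should be dimmer than the 400 ng/mL standard, though possibly more than half as bright if the curve is starting to flatten. Photograph them in the dark at a common, unsaturated exposure and read the concentration from the curve, ideally using the same anti-p53 antibody as your standard.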